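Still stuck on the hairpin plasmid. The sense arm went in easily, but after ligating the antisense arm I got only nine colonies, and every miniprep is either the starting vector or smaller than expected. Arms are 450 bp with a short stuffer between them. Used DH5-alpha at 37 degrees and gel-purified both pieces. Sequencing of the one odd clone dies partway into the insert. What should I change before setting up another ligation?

Change the strain and temperature first. Your inverted repeat is most likely being deleted or selected against, which explains the few colonies and undersized plasmids. The failed read also fits a hairpin, so that odd clone is worth another look.

1. Digest the odd clone before ligating again. Use enzymes that release the whole cassette and each arm, alongside the sense-only plasmid. Expect 900 bp plus the stuffer for the cassette. If it is intact, cut within the stuffer and sequence the arms separately, since even correct hairpins often stop Sanger reads.

2. Transform into SURE, which is designed to tolerate inverted repeats, or try NEB Stable or Stbl3. Recover and grow at 30 degrees, allowing up to two days for colonies. Pick the small ones too, and harvest cultures before they saturate.

3. Lengthen the stuffer if it is under about 100 bp. A few hundred bases of unrelated sequence makes the repeat much more stable, and an intron works well if your organism will splice it. With a very short stuffer, I'd do this straight away.

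4. Reduce the starting-vector background. Digest fully with two enzymes giving incompatible ends, dephosphorylate, and avoid UV when cutting out bands. If the arm is a PCR product, make sure there are about six extra bases outside each site. Use roughly 50 ng of vector with a threefold molar excess of insert.

Run a vector-only ligation and, if possible, one with an unrelated insert of similar size and the same ends. Plenty of correct clones with the unrelated insert but none with the antisense arm confirms that the repeat is the problem. If both fail, check the ends, ligase and cell competence. Screen by digestion, because PCR across hairpins is unreliable.

If that still fails, move to a lower-copy backbone, shorten the arms to about 300 bp, or use opposing promoters if your system allows. Once you have a good clone, freeze it immediately and digest every new prep, as deletions can appear during scale-up.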